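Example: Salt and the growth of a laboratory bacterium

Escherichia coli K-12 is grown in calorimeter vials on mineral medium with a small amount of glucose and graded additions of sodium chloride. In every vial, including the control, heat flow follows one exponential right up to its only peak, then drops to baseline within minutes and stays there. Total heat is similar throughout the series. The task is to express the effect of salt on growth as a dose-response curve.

Before summarizing a culture by one rate, consider what that rate could miss. Where traces have shoulders or further peaks, an additive may act mainly on a later metabolic phase. Where growth slows gradually as nutrient dwindles, altered affinity may offset an altered maximal rate. Such curves should be plotted against cumulative heat and both parameters compared for each phase.

Here a single exponential lasts until an abrupt stop at every dose. There is only one phase, and the cells remain effectively saturated with glucose until it is almost gone. The exponential rate is therefore already the maximal rate, and the conventional analysis is sufficient.

For each vial, fit ln P = a + μt to the rising, baseline-corrected signal, where P is heat flow, t is time and μ is the growth rate. Omit the disturbance caused by loading, and inspect the residuals for curvature. Plot μ as a percentage of the control value against added salt, showing the spread among replicates. If the series crosses 50%, interpolate that concentration and quote it as the growth-rate IC50.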